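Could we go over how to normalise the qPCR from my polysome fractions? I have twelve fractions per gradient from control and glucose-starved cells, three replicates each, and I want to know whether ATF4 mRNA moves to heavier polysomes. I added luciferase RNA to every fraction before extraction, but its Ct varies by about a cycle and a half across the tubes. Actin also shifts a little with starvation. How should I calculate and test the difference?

Correct each fraction to its own luciferase, since that spread is plausibly the recovery variation the spike is there to capture. Assuming equal spike and fraction volumes and near 100% efficiency, calculate 2^(luciferase Ct minus ATF4 Ct), then express each fraction as a percentage of that gradient's total. Don't normalise to actin, which responds to starvation too, but plot it alongside.

Define heavy polysomes from the traces beforehand, say more than three ribosomes, and sum that share for each gradient. Compare the logit-transformed shares by t-test, paired if the replicates were run as matched sets, with n of three. Report the shift and its confidence interval rather than testing twelve fractions separately.

If luciferase Ct climbs steadily with sucrose, check for inhibition with a fivefold dilution of the RNA.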